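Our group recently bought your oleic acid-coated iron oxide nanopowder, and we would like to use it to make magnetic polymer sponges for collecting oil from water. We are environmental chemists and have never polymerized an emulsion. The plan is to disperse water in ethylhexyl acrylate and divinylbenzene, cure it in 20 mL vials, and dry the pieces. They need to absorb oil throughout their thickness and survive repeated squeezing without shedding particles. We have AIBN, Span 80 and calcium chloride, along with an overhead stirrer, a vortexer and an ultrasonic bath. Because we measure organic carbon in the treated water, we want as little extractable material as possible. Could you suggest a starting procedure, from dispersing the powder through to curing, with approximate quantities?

I'd start with a 75% water emulsion stabilized by the powder, then add a little Span 80 at the end. Particles alone usually give sealed pores, while the surfactant can open windows between them and be washed out afterwards. Expect to tune these quantities.

For about 40 mL, mix 9 mL ethylhexyl acrylate with 1 mL divinylbenzene in a fume hood, ideally after passing both through basic alumina to remove inhibitor. Add 0.4 g powder, vortex, and sonicate for 20 to 30 minutes in a cool bath. Then dissolve 0.1 g AIBN in the dispersion. Leave the Span out for now, since a small dose premixed with particles can prevent a stable emulsion.

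Stirring overhead at 400 to 500 rpm, drip in 30 mL water containing 0.3 g calcium chloride over 15 minutes, pausing if water pools. If it won't mix in, cap and shake. It should thicken like mayonnaise, and a drop should stay intact in water. Stir in 0.3 g Span 80 gently for 30 to 60 seconds. Spoon into vials, tap out bubbles, flush with nitrogen if available, cap, and cure at 65 to 70 °C for 24 hours with ventilation.

Break the wrapped vials to release the sponges, trim off the skin, and cut to size. Soxhlet extract in ethanol for 24 hours, or squeeze through five or six warm ethanol baths, then rinse with water and dry at 50 °C to constant mass. Residual ethanol counts as organic carbon too.

On the first attempt, compare 0.1, 0.3 and 0.5 g Span 80, and keep the lowest amount that lets dyed oil reach the centre. Small doses added last can leave the pores sealed. If so, dilute the Span in an equal mass of your monomer and add it just before the last 10 mL of water, which may give it fresh interface to reach. This doesn't work in every system, so repeat the dyed oil test. If all stay sealed, raise the water to 80%. If adding Span breaks the emulsion, fall back on 1.5 to 2 g dissolved in the monomers from the start, and wash for longer. Use less divinylbenzene if the sponges crumble, or more if they collapse on drying.

Finally, squeeze a piece twenty times in clean water and measure organic carbon and acid-digested iron against a water blank. High carbon calls for more washing, and persistent iron for less powder.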